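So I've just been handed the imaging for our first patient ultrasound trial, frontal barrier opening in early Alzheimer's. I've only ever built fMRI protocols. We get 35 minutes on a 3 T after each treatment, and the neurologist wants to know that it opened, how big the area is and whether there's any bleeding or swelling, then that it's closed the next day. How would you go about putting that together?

I would build it around matched T1 scans before and after gadolinium for opening and size, with susceptibility imaging for bleeding and FLAIR for swelling. Run the same protocol at baseline, after treatment and at 24 hours. Baseline matters because these patients often already have microbleeds.

This order takes about 32 minutes with parallel imaging:

1. Run a localizer with automatic alignment (1 minute).
2. Acquire 3D FLAIR at about 1 mm for edema (5 minutes).
3. Acquire a 1 mm 3D T1 fast spin echo (SPACE, CUBE or VISTA), with TR 600 to 700 ms and minimum TE (5 minutes). It darkens flowing blood, helping separate leakage from gadolinium still in vessels, and often shows faint enhancement better than MPRAGE.
4. Run SWI for bleeding (4 minutes).
5. Inject 0.1 mmol/kg of a macrocyclic agent such as gadobutrol through a line placed beforehand (1 minute).
6. While it accumulates, run diffusion for ischemia, a T2 and a T2* gradient echo for conventional microbleed counts (about 10 minutes).
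7. Repeat the T1 with identical settings, at a fixed delay after injection (5 minutes).

If positioning counts toward your slot, drop the T2 and move SWI into the wait. Add MPRAGE at baseline for anatomy. Dynamic contrast imaging is only worth the time if permeability is an endpoint.

For size, register the T1 pair as you would fMRI volumes and calculate percent enhancement. Fix a threshold in advance, such as three standard deviations above untreated tissue, and report volume and fraction of the target covered. Exclude slow veins, which can stay bright. The spin echo's advantage may not hold on every setup, so ask for five extra minutes in an early session to check it against a postcontrast MPRAGE.

Closure means no new enhancement after a fresh injection, judged against that day's own precontrast scan, since yesterday's gadolinium can linger. It can also brighten sulci on FLAIR and mimic blood or effusion. Get repeat dosing, kidney screening and a further scan for persistent opening written into the protocol.

Rehearse on a volunteer without contrast, and arrange a radiologist's read before each patient leaves.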